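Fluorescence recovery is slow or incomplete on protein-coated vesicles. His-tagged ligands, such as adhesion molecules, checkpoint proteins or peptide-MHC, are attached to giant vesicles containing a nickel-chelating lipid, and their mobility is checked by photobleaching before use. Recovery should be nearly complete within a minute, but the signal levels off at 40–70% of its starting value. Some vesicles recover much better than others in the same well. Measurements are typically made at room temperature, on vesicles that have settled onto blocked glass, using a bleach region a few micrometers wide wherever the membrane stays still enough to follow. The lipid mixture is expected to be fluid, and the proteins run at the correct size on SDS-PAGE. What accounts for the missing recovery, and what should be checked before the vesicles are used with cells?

The likeliest explanation is that the bleach region lies where the vesicle touches the glass. Membrane that stays still is often stuck, and protein in that patch can bind the surface or exchange slowly with the rest. Differences in adhesion would explain the variation within a well. Compare the bottom and top of the same vesicle, using the same bleach settings. If only the bottom recovers poorly, the free membrane is fine. Improve the blocking with casein or PEG, and measure away from the glass, holding vesicles with a micropipette or sparse biotin tethers if necessary.

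Contacts between vesicles also stay still. Some preparations, including refolded, dye-labeled class I peptide-MHC and PD-L1, can bind themselves across these contacts and accumulate there, which may slow recovery. Compare with isolated vesicles, and dilute the suspension if you need uniform coats for cells.

The next possibility is that bleaching consumes much of the vesicle's finite supply of fluorophore, especially on small vesicles or with long pulses. The clue is that the whole rim dims and the bleached region ends up matching it. Subtract background and normalize to the unbleached rim of the same vesicle in each frame, which also corrects for bleaching during imaging. Use a short pulse and vesicles at least 15 to 20 µm across.

If a dark patch persists on free membrane, include a spectrally distinct lipid dye and bleach both labels. Mobile lipid with immobile protein suggests aggregation or crowding, which SDS-PAGE would miss. Spin the protein at 100,000 g for 20 minutes or gel-filter it, reduce the coating concentration severalfold, and aim for about one dye per protein. If both recover poorly, suspect gel domains or damaged lipid, and remake the vesicles from fresh DOPC or POPC with 2 to 5% nickel lipid.

Before adding cells, look for a smooth rim and about 90% corrected recovery on ten or so vesicles of different sizes. Repeat at 37 °C in the assay medium, and confirm that the coating lasts the length of the experiment, since serum and chelators can strip His-tagged proteins. Loss of rim signal with 250 mM imidazole confirms attachment through the tag.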